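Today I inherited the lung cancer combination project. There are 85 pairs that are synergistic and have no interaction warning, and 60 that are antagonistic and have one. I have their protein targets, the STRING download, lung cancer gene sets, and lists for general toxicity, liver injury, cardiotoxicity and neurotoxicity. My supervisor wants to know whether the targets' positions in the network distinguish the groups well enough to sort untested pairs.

My first instinct is separation, s = d_AB − (d_AA + d_BB)/2, using mean nearest-neighbour shortest paths between and within sets. But I should expect the synergistic pairs to lie closer to both lung cancer and toxicity genes. If I called that closeness risk, I would get the groups backwards. More numerous or more central targets might explain it, though that is untested. I can check with unrelated gene sets and random targets matched for number and degree, without assuming that correction will flip the result.

What I need is a measure of where each pair's influence concentrates.

First, I'll keep edges scoring above 400 and build the normalized adjacency matrix W. Each pair's pooled targets become seeds, weighted equally in p₀. I'll iterate p ← 0.5Wp + 0.5p₀ until convergence.

Next, I'll sort the non-seed probabilities and keep everything above the elbow, the point farthest from the line between the endpoints. Those genes go into positive-tailed preranked enrichment against separate disease and toxicity sets of 5–500 genes.

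Then I'll compare normalized enrichment scores by rank-sum tests in both directions. I expect disease scores to be higher for synergistic pairs, and general toxicity and liver scores to be higher for adverse ones. Heart and nerve sets may stay reversed, so I'll check how many cancer genes they contain.

For classification, I'll select sets differing in the expected direction and tune cutoffs for balanced accuracy, doing both inside training folds. Cutoffs near 1.2 would be unsurprising. Disease sets vote +1 above the cutoff and −1 below, and toxicity sets do the opposite. I'll average within each category, average the two results, and call positive scores effective.

I must report specificity, because about half of new adverse pairs could slip through. My labels also tie synergy to safety, so I cannot claim to predict safety alone.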